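On a cortical neuron's cell body, a real inhibitory synapse may show no spot of gephyrin, the scaffold protein customarily used to identify it. This happens less often on dendrites. Counts that insist on gephyrin therefore shortchange the cell body, and sharper images do not repair the definition.

Small suppressor cells from mouse tumours pose a related problem. Their proton currents are so slight that electrical leak shifts the apparent reversal voltage, and ordinary quality criteria would probably exclude many valid recordings. Both methods demand a property that one class of true cases lacks, and both call for other evidence of identity.

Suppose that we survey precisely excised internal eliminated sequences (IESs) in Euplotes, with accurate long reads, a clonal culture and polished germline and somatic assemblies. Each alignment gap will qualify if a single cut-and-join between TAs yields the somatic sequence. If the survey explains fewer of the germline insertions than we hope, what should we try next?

More sequencing, like sharper imaging, leaves the rule untouched. The property demanded here is that a gap contain just one element. In Paramecium, two IESs separated by a few retained bases merge into one gap and are generally both rejected, leaving real IESs labelled as artefacts. Longer reads do not lengthen that spacer, so the loss is worth suspecting in Euplotes, though it may explain only part of a shortfall.

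Seek other evidence by mapping germline reads to the somatic assembly and marking where alignments break or end in excess, without requiring TA. Test these unlisted sites and the rejected insertions as tandem pairs, allowing spacers from one base up to the shortest spacing that the aligner reliably resolves. Accept two TA-bounded parts if each reaches this species' confident minimum size and their removal restores the somatic sequence exactly. Confirm with spanning reads, and amplify and sequence a sample from a fresh DNA preparation.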